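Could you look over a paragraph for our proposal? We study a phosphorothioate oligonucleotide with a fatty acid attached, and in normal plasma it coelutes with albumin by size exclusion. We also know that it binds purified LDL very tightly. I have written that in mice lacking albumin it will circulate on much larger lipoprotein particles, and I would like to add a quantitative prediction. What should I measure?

Hold off on that sentence, because tight LDL binding counts for little if LDL particles are few. Obtain molar binding-site concentrations and dissociation constants for albumin, lipoproteins, transferrin and histidine-rich glycoprotein, which binds the oligonucleotide even without its lipid. Give each a weight, w = C/Kd, drop albumin, and estimate trace-level shares as w/(1 + Σw) using knockout concentrations. Your compound may well remain at 60–80 kDa, so coelution never proved albumin was responsible. Support for the glycoprotein as a replacement carrier is slight, so propose removing it selectively and adding it back.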